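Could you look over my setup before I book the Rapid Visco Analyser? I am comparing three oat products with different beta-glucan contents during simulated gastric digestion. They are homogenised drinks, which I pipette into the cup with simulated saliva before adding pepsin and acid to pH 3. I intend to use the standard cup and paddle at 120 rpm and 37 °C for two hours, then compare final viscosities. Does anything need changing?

Your standard cup and paddle will do. Trouble arises when a chewed, cohesive lump gets dragged around the smooth cup without mixing, and that calls for three thin wall baffles to break it against. Your homogenised drinks contain no such lump, so baffles would alter the calibrated geometry for no benefit. Go ahead with equal volumes and the same dilution, run triplicates in random order, and log from the start. Include a blank of the digestive fluids to confirm that the drinks read clearly above it, then compare final apparent viscosities as planned.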